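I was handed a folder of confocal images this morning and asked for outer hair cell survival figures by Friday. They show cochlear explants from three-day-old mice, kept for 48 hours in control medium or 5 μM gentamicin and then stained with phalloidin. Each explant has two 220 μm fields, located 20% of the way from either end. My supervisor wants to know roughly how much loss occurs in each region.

Can I let one bundle stand for one cell? That assumption becomes a problem with cisplatin, which can decapitate hair cells and leave enough bodiless bundles to inflate survival. In that case I would need a cell body stain and would have to match every bundle to a body.

These cultures received gentamicin, though, at 5 μM for 48 hours, and they are neonatal mouse tissue. Decapitation is rare under those conditions, far too rare to alter a rough estimate of regional loss. The phalloidin images will do, and I have no reason to request more staining.

I'll have the filenames coded, count the outer hair cell bundles in every field, and then decode the groups. For each position, survival will be 100 times the mean gentamicin count divided by the mean control count. The apical and basal figures stay separate, since gentamicin can spare the more apical region and pooling would hide that. Friday's summary will give both percentages and the spread among explants, with a line saying that survival was estimated from bundle counts.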